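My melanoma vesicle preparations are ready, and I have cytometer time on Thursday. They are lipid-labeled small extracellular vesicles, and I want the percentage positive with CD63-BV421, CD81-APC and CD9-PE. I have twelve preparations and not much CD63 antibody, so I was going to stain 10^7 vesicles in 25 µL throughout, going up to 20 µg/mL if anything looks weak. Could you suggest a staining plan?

Give CD63 the larger reaction and save antibody on the other two. With your input, 25 µL can yield only about a quarter of the CD63 percentage that 100 µL gives, and going to 20 µg/mL may not recover it. CD81 and CD9 can be unaffected.

For 10^7 vesicles, start CD63 at 10 µg/mL in 100 µL (1,000 ng). Start CD81 at 5 µg/mL (125 ng) and CD9 at 2.5 µg/mL (62.5 ng), each in 25 µL. Incubate for 45 minutes at room temperature with mixing, protected from light, then clear free antibody on a 300 kDa filter.

These values rest on one cell line, so check them on one preparation first. For each antibody, vary the volume between 25 and 100 µL, the input from 2.5 × 10^6 to 10^7, and the dose from 2.5 to 20 µg/mL, with matching isotypes. Keep the cheapest setting at which the percentage has stopped rising in all three directions.

To stretch your CD63 stock, try 2.5 × 10^6 vesicles in 25 µL at 10 µg/mL. Use it only if it matches the full-size reaction.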